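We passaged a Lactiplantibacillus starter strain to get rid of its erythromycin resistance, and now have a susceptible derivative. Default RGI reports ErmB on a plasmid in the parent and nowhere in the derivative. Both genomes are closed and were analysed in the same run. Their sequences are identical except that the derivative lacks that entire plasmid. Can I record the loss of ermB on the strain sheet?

Yes, you can. A missing RGI hit misleads when a real variant scores just under the bitscore cutoff and is hidden as Loose. For an unfamiliar isolate, you would inspect Loose hits by identity and coverage and consult a second tool. Here, the same run recognised the parent's version of the gene, and the only genomic change is the loss of the plasmid carrying it. The hit disappeared because the DNA did. Write "ermB not detected following plasmid loss", and add your settings and the RGI and CARD versions.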